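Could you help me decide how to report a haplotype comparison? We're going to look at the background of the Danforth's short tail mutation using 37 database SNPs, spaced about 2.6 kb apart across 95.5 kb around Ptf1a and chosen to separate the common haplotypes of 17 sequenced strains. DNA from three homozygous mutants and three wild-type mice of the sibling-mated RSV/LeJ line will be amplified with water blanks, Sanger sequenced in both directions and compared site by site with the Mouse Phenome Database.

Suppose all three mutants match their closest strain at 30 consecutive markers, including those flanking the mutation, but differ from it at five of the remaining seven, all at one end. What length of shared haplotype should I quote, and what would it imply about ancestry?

If the reported haplotype proved wrong despite clean water blanks, one unseen step would be base calling. However, the same miscall would have to recur on both strands in three mice, at five sites, to create the divergent end. Random errors would also scatter across the region. Sequencing error is therefore very unlikely to explain either the block or its boundary.

The controls also cannot see variation between markers. The panel distinguishes common haplotypes, so an unsampled relative could share all 30 alleles while differing elsewhere. That limits naming a donor strain, but does not undermine the shared marker haplotype.

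The length to quote is about 77 kb, since 30 markers span 29 intervals averaging 2.65 kb, with the exact figure taken from the outermost matching coordinates. This is a minimum span at the typed markers: one boundary lies between the last match and the first mismatch, while the other is undefined if matching reaches the panel's edge. The two matches within the divergent end should not extend it. The likeliest interpretation is that the mutation arose on a haplotype sharing local ancestry with the closest strain, with historical recombination explaining the divergent end. It does not show that the mutation arose in that strain itself.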